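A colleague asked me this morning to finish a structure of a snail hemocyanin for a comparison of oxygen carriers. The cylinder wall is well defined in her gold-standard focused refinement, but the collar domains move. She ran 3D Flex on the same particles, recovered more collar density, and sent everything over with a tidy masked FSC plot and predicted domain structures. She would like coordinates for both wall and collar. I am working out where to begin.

My instinct is to refine everything into the prettier map. But what does her plot actually test? It shows agreement inside the mask, between halves that went through one deformation model. Any noise they share in the surrounding ice would be invisible to it.

I therefore need FSCs with no mask, from unfiltered half-maps, with her focused job as the control. An earlier drop won't worry me. A shelf or hump on the way to Nyquist will. If both jobs have it, I'll look for duplicate particles. If only 3D Flex does, I'll suspect overfitting and mark where it starts.

I wouldn't know how much the protein density had suffered, so I'd be conservative. Provided the collar's local resolution is well on the coarse side of that mark, I'll filter the flexible map to that resolution and fit only the collar predictions, with distance restraints and no side-chain claims. Wall and collar together then get refined against the focused map under reference restraints. I'll send her the masked and unmasked curves and say which map supported each part.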